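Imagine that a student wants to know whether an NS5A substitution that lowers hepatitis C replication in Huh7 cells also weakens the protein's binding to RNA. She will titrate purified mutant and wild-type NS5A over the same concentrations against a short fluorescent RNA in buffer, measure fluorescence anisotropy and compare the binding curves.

**1. When would a weakly replicating mutant call for equally impaired, unrelated controls?**

They are needed when someone claims that a mutation relocates NS5A in replicating cells, where reduced replication or protein might account for the picture. Plasmid expression alone cannot decide that, and because laboratories obtain differing results, the pattern must be checked in one's own replicating system.

**2. Does that concern apply to this measurement?**

It does not. The proteins are purified, and the student sets their concentrations herself. The tubes contain neither cells nor replicating RNA, so the replication defect cannot reduce the amount of protein being tested. Wild type is the appropriate comparison.

**3. How should she proceed?**

She should confirm the concentration and quality of both preparations, keep the labeled RNA well below the expected dissociation constant and let the mixtures reach equilibrium. She should then fit both curves and repeat with independent preparations. If the mutant consistently needs more protein to reach half-maximal binding, she should conclude that it binds this RNA more weakly.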